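When two processes produce the same outcome and an inhibitor reaches both, its nominal target appears to do the work of two. In sea urchin embryos, Smad6 is injected to inhibit BMP, a signal that restricts where a band of ciliated cells forms. Slightly higher doses also inhibit Nodal signalling, probably because the machinery is related, and the band spreads further than BMP loss allows.

In infection biology, protection by Z-VAD-fmk is taken to show that cells die through their caspases. The compound also inhibits staphopain A, a bacterial enzyme that promotes cell death, so the caspases' role is possibly overstated. The chemistry differs, but in both cases the second process needs a readout of its own.

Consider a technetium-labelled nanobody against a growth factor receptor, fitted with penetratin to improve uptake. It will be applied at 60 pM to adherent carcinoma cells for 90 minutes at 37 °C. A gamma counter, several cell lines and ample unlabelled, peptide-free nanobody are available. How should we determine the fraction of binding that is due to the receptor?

The customary choice would be to add excess nanobody and call the lost counts specific. That again entrusts one inhibitor with separating two processes, here receptor recognition and peptide-assisted attachment elsewhere. Should the attachment be sensitive too, as Nodal signalling and staphopain are, the conjugate will seem better targeted than it is.

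Such sensitivity does occur. Excess peptide-free nanobody can lower penetratin conjugate binding on nominally receptor-negative cells, perhaps because the nanobody contributes to nonspecific contacts. The lost counts are therefore not even a secure lower limit.

Use positive and negative cells, ideally a parent line and its knockout, each with and without micromolar blocker under matched conditions. If binding were to fall from 50% to 20% of added activity on the parent, and from 30% to 20% on the knockout, the estimate would be 30 − 10 = 20 points. Agreement between the blocked values would support this otherwise unvalidated correction. The specific fraction to report would be about 20/50, or 40%, instead of 60%.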